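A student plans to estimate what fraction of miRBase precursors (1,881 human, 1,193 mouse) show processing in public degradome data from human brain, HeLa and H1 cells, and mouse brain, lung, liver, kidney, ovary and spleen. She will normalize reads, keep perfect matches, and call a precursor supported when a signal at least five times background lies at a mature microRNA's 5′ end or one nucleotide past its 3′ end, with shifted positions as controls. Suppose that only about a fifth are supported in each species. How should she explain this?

The denominator includes every annotated precursor, but a precursor can only be supported if it is transcribed in the material sampled. Human coverage amounts to one organ and two cell lines, and mouse coverage to six organs.

That gap is large enough to affect the answer. Many microRNAs are largely restricted to tissues missing here, such as muscle or testis, or to particular developmental stages or rare cell types. Their absence can only lower the fraction. Similar figures in the two species do not remove the problem, because the panels, sequencing depths and annotations differ.

Sampling is unlikely to be the whole explanation, however. Standard degradome libraries capture polyadenylated RNAs with a 5′ monophosphate. They can detect the short-lived downstream fragment left by Drosha, but recover Dicer products poorly, and weakly expressed precursors will miss a fivefold threshold. Some miRBase entries are also probably not real microRNAs. Shifted positions control for chance matches but reveal nothing about missed processing.

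She should therefore say that about a fifth, roughly 380 human and 240 mouse precursors, have detectable processing signatures in these libraries. This is a lower bound and does not show that the rest are unprocessed or misannotated. To separate the causes, she should recalculate support among precursors expressed in matching small RNA data, compare high-confidence entries with the others, and see whether the total keeps climbing as tissues are added.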